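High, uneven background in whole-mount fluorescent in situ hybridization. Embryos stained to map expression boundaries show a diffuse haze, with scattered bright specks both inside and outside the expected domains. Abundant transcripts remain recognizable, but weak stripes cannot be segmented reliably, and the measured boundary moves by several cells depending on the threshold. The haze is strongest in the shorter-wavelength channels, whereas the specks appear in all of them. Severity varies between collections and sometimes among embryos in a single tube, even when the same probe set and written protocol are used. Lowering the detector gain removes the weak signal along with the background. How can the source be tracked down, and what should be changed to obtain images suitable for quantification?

The haze is probably autofluorescence from yolk or variable fixation, and the specks are probably debris or precipitated reagent.

Split one collection into unstained, detection-only and fully stained samples, imaged identically. Background in unstained embryos implicates tissue, fixation or dirty buffers. Anything appearing only in the second or third sample implicates detection reagents or probe, respectively.

For haze, use fresh methanol-free formaldehyde, time fixation exactly, and move weak targets to far-red. For specks, filter buffers at 0.2 µm and spin detection reagents for ten minutes at full speed. Keep embryos uncrowded, submerged and rocking. If background follows the probe, halve its concentration and lengthen washes.

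Should haze persist, try peroxide bleaching before hybridization. For quantification, mask specks using an empty channel and locate boundaries at the half-maximum of a fitted, background-subtracted profile.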